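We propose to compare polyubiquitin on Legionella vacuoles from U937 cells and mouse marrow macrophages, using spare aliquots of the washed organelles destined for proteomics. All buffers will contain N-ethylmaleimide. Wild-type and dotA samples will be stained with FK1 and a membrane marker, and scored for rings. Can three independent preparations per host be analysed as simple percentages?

Review: Enzymatic loss of ubiquitin is the natural objection, but the N-ethylmaleimide addresses that.

Comparing visible rims across cell types can mislead when one type surrounds them with more stain. In whole cells, FK1-bright cytosol could make one host appear to recruit less. Both hosts usually score about 55–80% intact, although labs disagree about masking in U937, and whole-cell users should check it locally.

That bias requires cytosol around the vacuole during imaging. These organelles will have been washed free of it before staining, so both sets will lie against bare glass, and no allowance for cytosolic brightness is needed.

Simple percentages are appropriate. Confirm that the planned controls separate, set the threshold from dotA, score at least 100 membrane-positive vacuoles per sample, and treat each preparation as one replicate.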